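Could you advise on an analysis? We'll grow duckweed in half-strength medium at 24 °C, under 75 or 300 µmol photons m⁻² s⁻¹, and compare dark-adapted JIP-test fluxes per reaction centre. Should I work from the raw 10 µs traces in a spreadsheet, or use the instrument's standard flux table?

That table presets something your treatment might change, and a wrong preset leaks into the results. Behavioural software does this when it presumes Gaussian noise and reports outlying frames as switches in an animal's activity.

Your preset is zero connectivity between photosystem II units. Connected units show a flatter initial rise, so the better-connected culture would look misleadingly sluggish. In orchids, growth light apparently shifts connectivity enough to create or reverse differences. I'd suspect that in duckweed too.

Use the raw traces to check. Read 50, 100 and 300 µs, 2 ms (FJ) and the peak (Fm), then add columns for W = (F100−F50)/(FJ−F50), WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5), VJ = (FJ−F50)/(Fm−F50) and curvature C = (WE−W)/[VJ×W×(1−WE)]. Multiply each row's fluxes by its 1 + C, test with and without that factor, and report any disagreement.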